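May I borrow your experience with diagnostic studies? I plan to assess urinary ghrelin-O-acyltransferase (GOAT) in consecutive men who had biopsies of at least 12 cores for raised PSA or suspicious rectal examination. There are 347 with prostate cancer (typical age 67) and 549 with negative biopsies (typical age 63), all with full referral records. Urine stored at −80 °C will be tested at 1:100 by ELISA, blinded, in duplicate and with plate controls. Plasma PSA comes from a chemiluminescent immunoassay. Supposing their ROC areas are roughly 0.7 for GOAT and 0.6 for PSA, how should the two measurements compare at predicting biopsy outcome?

Let's put the effects on one scale. Assuming roughly normal distributions, an ROC area of 0.7 separates the groups by about 0.75 standard deviations, and 0.6 by about 0.35.

Could GOAT simply track age? With a rough age spread of eight years, our four-year gap is 0.5 standard deviations. A correlation of 0.3 would pass only about 0.15 to GOAT, and even perfect tracking would fall short. PSA separates the groups too weakly to supply the rest. Rectal findings could contribute, but GOAT would have to follow them implausibly closely. Consecutive, unmatched patients are the right population for this question, and the records let us check added value directly.

We should also remember that referral on raised PSA uses up some of its discrimination. That limits extrapolation to screening, but the comparison remains fair for men already referred.

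With 347 cases and 549 controls, each area has a standard error of roughly 0.02, and their difference roughly 0.025, so a gap of 0.1 is about four standard errors.

We should therefore expect GOAT to predict biopsy outcome better than PSA in this population, though only moderately well. We would report a paired DeLong comparison and the gain from adding GOAT to a model containing age, PSA and rectal findings.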